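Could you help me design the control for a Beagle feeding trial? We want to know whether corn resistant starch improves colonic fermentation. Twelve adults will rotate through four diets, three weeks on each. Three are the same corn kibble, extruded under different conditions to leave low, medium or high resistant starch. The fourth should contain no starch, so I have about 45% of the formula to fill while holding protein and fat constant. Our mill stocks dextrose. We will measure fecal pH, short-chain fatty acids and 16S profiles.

Most people would fill the gap with dextrose, but that much gives Beagles diarrhea, and they eat less and lose weight. Expect higher fecal pH, a very different microbiota and only about a third of the short-chain fatty acids seen on corn. If the diarrhea is what produces those changes, your apparent prebiotic benefit would be a measure of how ill the control dogs were.

Meanwhile, versions of one corn recipe spanning roughly 0.5–2% resistant starch give similar total fatty acids and microbiota. Findings vary from lab to lab, so the plan tests both the control and the starch in your colony.

1. Record stool scores, fecal dry matter, food intake and weight for a few dogs on their usual food.
2. Feed them the candidate control for up to two weeks and keep the same records. This is the step that protects the whole trial. Aim for stools of 3.5–4, where 1 is liquid and 5 is hard.
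3. Stop if scores repeatedly drop below 3 or intake and weight decline. Keep a control that passes.
4. If dextrose fails, substitute pregelatinized starch. It may or may not solve the problem, so repeat the pilot. You would give up a strictly starch-free formula for one with little resistant starch. Using less dextrose or another sugar would need a pilot too.
5. Assay resistant starch in all the finished foods.
6. Continue the tolerance records on every diet throughout the main trial.
7. Compare all six pairs of diets. If the kibbles resemble each other and only the control stands apart, you have no evidence of a dose response. Check also whether any differences in pH or fatty acid proportions follow the assayed order.

Order only a pilot batch for now, and start the twelve dogs once you have a control that passes.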